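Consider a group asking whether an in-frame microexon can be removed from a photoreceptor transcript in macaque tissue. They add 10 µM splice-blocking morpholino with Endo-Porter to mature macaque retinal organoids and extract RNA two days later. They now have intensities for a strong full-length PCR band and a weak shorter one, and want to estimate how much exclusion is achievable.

Morpholinos redirect only new splicing. Let f be the skipped fraction of new transcripts and s the measured fraction. With constant production and a shared decay rate k,

ds/dt = k(f − s).

Thus s trails f. If stable oligo gradually enters nondividing cells, f itself keeps climbing, so early bands underestimate achievable exclusion. This mechanism is untested, but in mature human organoids skipping can approach a third by week four, or exceed half with weekly dosing. Higher concentrations soon become toxic. Therefore hold at 10 µM, compare single with weekly doses, and measure s weekly for at least a month to check whether macaque tissue behaves similarly.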